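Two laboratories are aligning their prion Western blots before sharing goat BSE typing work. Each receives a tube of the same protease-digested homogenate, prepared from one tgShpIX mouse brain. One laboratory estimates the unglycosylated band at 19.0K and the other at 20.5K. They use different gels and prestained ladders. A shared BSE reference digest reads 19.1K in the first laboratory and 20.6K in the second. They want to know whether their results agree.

Write apparent size as fragment size plus gel offset. Across inoculated animals, fragment size also depends on the recipient: BSE can yield 21K, and identification then requires individual blots plus relative transmission in ARQ, VRQ and bovine PrP mice. Here both tubes hold one digest from one brain, so fragment size is fixed and only the measurement differs. Subtracting the reference on each gel therefore cancels the offset, as usual. We obtain 19.0 − 19.1 = −0.1K and 20.5 − 20.6 = −0.1K. The laboratories agree that this sample migrates with the BSE reference.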